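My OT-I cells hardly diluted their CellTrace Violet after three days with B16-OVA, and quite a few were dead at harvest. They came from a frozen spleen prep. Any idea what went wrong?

Most likely the B16-OVA just didn't stimulate them. B16 has very little surface H-2Kb until it sees IFN-gamma and provides almost no costimulation, so naive OT-I cells tend to sit undivided and die. Treat the tumor with 10 to 20 ng/mL IFN-gamma for 24 to 48 hours, wash, and add 1 µg/mL anti-CD28 and 20 to 50 U/mL IL-2 to the coculture. Live B16 also exhausts the medium, so irradiate it and use about one per five to ten T cells.

Thawing damage comes next, since mouse lymphocytes freeze poorly. Use a fresh spleen if possible, or rest the cells a few hours and remove the dead ones. Keep CellTrace at 2 to 5 µM and include 50 µM 2-mercaptoethanol in the medium.

To separate these, run the same labeled prep alone, with 1 nM SIINFEKL on splenocytes, and with treated tumor, both unpulsed and peptide-pulsed. Check CD69 and CD25 overnight, then dilution at 72 hours. Failure with peptide on splenocytes points to the T cells. If only pulsed tumor works, suspect OVA loss and thaw an early passage.

If you really want to measure tumor recognition, activate the OT-I with peptide for two days, expand in IL-2 for three more, and read overnight killing or IFN-gamma. That is much more dependable than proliferation.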